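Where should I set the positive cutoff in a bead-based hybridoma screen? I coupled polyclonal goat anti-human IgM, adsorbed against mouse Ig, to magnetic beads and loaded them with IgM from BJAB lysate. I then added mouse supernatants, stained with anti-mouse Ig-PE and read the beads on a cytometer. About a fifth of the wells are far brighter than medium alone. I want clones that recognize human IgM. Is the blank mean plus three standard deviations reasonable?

An antiserum against human IgM can still capture mouse IgM after it has been adsorbed against mouse Ig, whether it sits on a bead or a plate. The likely explanation is that the μ chains resemble each other, and an IgG-rich adsorbent fails to remove the antibodies that see both. Your PE reagent would stain that mouse IgM regardless of its specificity. Such beads can be as bright as true hits, so no cutoff will separate them.

The most useful change is to add a stain that ignores IgM. Use fluorescent protein G, and make new beads with F(ab')2 anti-human IgM, since protein G would label the whole goat IgG on your current ones. An Fcγ-specific anti-mouse PE conjugate should also serve, provided it passes the controls below.

1. Dilute irrelevant mouse IgM and IgG in medium to match your supernatants. Try each on loaded beads, unloaded capture beads and blocked beads without antibody. If IgM brightens the unloaded capture beads but not the antibody-free ones, you have cross-capture. The evidence behind this advice is modest and comes from ELISA, so check every antiserum lot.
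2. Validate the new stain. The irrelevant IgM should be dark, and a trusted mouse IgG against human IgM should be bright.
3. Run each supernatant with the old and new stains in separate wells, setting each cutoff from its own negative controls. The old stain remains useful because protein G may overlook faint IgG binders.
4. Isotype the hits and rerun them on unloaded beads. Prioritize those that need lysate and appear with both stains. Among those seen only with the old stain, retain the lysate-dependent IgGs.
5. To find real IgM-class binders, couple purified human IgM directly to beads and leave out the antiserum.
6. Finish with purified antigen and with cells that do and do not express IgM, because other lysate proteins can ride along on the beads.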